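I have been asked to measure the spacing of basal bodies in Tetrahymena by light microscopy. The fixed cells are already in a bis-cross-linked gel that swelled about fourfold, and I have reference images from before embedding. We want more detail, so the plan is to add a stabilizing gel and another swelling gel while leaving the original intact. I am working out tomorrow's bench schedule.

My spacings will come from nested networks stretching together. Each retains unreacted vinyl groups, so simply casting the next could stitch them together and make stretching uneven. Rinsing won't help, because those groups belong to the polymer.

Before each new casting, I'll use them up with radicals: 0.2% ammonium persulfate plus 0.2% TEMED in water, without monomer, at 37 °C for 2.5 hours. Two half-hour water washes, warm and then at room temperature, will clear the initiator. I can't assume how much these cells will gain, so I'll check distortion against an untreated gel.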